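A neutrophil in a collagen droplet may edge outward even when gel and medium were given identical attractant concentrations. Possibly the collagen soaks some up. Anyone treating that movement as background will undervalue a true gradient's pull, because the control is doing a little of the experiment's work. I mention this because of the question in your letter.

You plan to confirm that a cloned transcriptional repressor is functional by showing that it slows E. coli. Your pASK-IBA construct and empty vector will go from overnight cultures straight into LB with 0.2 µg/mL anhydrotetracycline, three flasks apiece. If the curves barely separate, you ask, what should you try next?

I would look first at what you are subtracting, since it too has been treated, and any response it makes is lost from your effect. Think of the empty vector as your evenly dosed droplet. Inducer given at inoculation can slow its host, though plasmid-free cells would show you nothing amiss. The reason is unknown, but it could lead you to abandon a good clone.

Before recloning, change the timing. Let the cultures reach OD600 0.5, then give half of each your usual dose and half solvent. The empty-vector halves should keep pace. If they don't, induce later or use less, checking that the repressor is still made. Once they do, compare how many doublings each strain loses by two hours.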